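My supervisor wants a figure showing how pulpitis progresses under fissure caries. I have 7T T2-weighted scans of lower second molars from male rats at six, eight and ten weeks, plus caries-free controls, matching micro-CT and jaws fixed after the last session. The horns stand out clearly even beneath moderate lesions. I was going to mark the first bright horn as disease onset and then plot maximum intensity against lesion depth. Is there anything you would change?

I would change both measures. Open your control scans and you should find bright horns in nearly all of them. Your onset rule would therefore diagnose healthy teeth. Maximum intensity is also unlikely to separate sound, moderate and deep unexposed lesions.

Build the figure around the distribution of signal. Arrange teeth by micro-CT depth, place an age-matched sound molar beside each, and inspect consecutive slices. Label horn-only brightness "indistinguishable from normal," which leaves early pulpitis unresolved. Under inner-third lesions, look for brightness reaching further into the coronal pulp, suggesting spreading inflammation. At exposures, look for a focal dark zone, suggesting severe inflammation.

To quantify that darkening, divide the maximum in a small pulp region beneath the lesion by the deep masseter maximum in that slice. Exclude neighboring bright pulp, and verify muscle stability with T2 maps.

The supporting evidence is thin, so confirm that reserved control teeth read negative, and compare the final scans with CD43 and CD68 staining. Dating onset would require histology at the earlier ages.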